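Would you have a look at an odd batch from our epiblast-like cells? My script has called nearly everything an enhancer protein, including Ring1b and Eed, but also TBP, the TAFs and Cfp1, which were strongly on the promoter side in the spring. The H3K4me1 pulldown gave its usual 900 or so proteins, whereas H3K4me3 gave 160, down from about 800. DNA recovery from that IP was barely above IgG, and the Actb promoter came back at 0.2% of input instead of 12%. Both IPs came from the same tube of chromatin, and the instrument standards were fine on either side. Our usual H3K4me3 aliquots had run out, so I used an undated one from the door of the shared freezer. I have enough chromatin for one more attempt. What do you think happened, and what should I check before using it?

Your H3K4me3 IP failed, most likely because the undated aliquot was degraded or mislabelled. Actb recovery fell 60-fold, and with so little H3K4me3 signal, nearly every ratio favours H3K4me1. Discard this batch's classifications. A bead or buffer mistake in that tube is the other reasonable possibility.

Before using the remaining chromatin:

1. Get fresh antibody, ideally the spring lot, and check that the beads suit its species and isotype.
2. Run small IPs on expendable chromatin with fresh antibody, the suspect aliquot and IgG, using the same fresh beads and buffers. Test Actb and a gene desert by qPCR.
3. If only the suspect aliquot fails, you have your cause. If both work, suspect the original handling or reagents. If both fail, check the beads, washes and test chromatin, then try another validated antibody.
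4. Proceed once Actb is near your usual 12% with low background, and check a little of the real IP by qPCR before submitting it.

Repeat H3K4me1 and IgG alongside if material allows. Otherwise, prioritise H3K4me3 and treat comparisons across batches cautiously. Have the script stop when either IP's protein count collapses, so a failed pulldown can't be reported as biology.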